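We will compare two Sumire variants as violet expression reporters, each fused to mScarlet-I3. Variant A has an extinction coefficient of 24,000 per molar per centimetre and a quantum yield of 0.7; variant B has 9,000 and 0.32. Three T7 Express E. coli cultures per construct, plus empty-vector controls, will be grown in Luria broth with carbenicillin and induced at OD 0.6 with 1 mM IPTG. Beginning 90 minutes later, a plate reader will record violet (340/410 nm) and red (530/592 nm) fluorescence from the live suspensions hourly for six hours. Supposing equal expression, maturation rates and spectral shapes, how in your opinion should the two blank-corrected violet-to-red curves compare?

Variant A's curve should lie roughly sixfold above B's, with a similar shape. Brightness is extinction coefficient multiplied by quantum yield, giving 16,800 for A and 2,880 for B, a ratio of 5.8. The red partner normalises for protein amount, and equal maturation rates mean that any drift over time should affect both curves proportionally.

Luria broth fluoresces and absorbs appreciably at these violet settings. However, the empty-vector cultures allow that background to be subtracted, attenuation is shared by both constructs, and strong T7 expression should build a measurable signal. B's earliest points will be the noisiest, so the later readings should give the best estimate of the difference.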